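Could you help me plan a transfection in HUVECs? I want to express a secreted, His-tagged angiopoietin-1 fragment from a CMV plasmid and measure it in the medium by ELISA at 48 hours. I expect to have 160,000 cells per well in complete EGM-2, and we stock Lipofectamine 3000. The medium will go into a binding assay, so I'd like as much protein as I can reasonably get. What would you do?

I would first try a day of MRT67307, since tuning DNA and lipid alone could miss a large gain. In primary human aortic endothelial cells, this kinase inhibitor boosts otherwise weak plasmid expression four- to fivefold. That benefit isn't established in HUVECs, so your first plate should double as a check.

Use 0.4 µg DNA per well, and add the drug to 5 µM right before the complexes. Rinse after 4 hours, then feed with complete medium containing another 5 µM. Don't skip that second addition, because the aortic cells gain nothing when exposure ends before or at the rinse. Wash the drug away at about 24 hours, add fresh medium, and collect it at 48 hours. Your empty-vector medium must come from cells treated the same way.

Alongside, transfect GFP with and without the drug, and count green and attached cells at 48 hours. Titrate the dose if cells detach. If more cells are green and the monolayer holds, use this schedule to make your protein.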